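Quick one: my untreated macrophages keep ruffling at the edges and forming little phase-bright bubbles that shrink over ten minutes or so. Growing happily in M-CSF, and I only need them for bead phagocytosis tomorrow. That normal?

Yes, that's normal. You're watching macropinocytosis, which M-CSF stimulates. The ruffles fold over and trap medium, and the resulting bright vesicles shrink as they lose water and mature.

Keep the cells in their usual medium with M-CSF and go ahead tomorrow. About ten beads per cell for 30 to 60 minutes at 37 °C is a reasonable start, and a brief spin at around 300 g synchronises contact.

Include a control on ice or with cytochalasin D, since beads stuck to the outside are easily counted as eaten.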